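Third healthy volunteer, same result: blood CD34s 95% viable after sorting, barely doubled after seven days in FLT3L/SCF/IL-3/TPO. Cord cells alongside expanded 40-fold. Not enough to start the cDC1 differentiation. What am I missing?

Most likely you are seeing the difference between sources. Steady-state adult blood CD34s are largely quiescent and can fail to expand in cytokines alone, and your cord control shows that the medium and cytokines work. I would skip the expansion and put the adult cells directly onto human bone marrow mesenchymal stromal cells (MSCs) mixed with OP9-DL1. The MSCs seem to support growth, which can be poor on OP9 lines alone, while Notch signalling substantially improves cDC1 output.

Seed 1,000 cells per round-bottom 96-well onto 2,250 MSCs (irradiated at 16 Gy) and 750 OP9-DL1 (30 Gy) plated the day before. Use IMDM with 10% FCS, 50 µM β-mercaptoethanol, 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Change half the medium weekly and look for CD14-negative CD141+ CLEC9A+ cells at days 14 and 21. The benefit of MSCs may not hold in every lab, so compare with OP9-DL1 alone. MS-5 also works, though with fewer cDC1s.

Three things could be making the poor expansion worse, in this order:

1. The cells may be stressed by sorting, which immediate viability can miss. Use bead enrichment alone, or a 100 µm nozzle at low pressure with collection into medium containing serum.
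2. They may be too sparse, particularly if you seeded from the sorter's count. Count them yourself and plate suspension cultures at about 100,000 per mL in round-bottom wells.
3. The sorted population may contain few true progenitors, since background events matter when the target is below 0.1%. Pre-enrich with beads, gate on CD34+ CD45-dim cells with low side scatter, and check purity.

To separate these, split your next donor into bead-enriched and sorted fractions, and try each in suspension and on stroma. Count and stain with annexin V at 24 hours. Early loss in the sorted fraction implicates the sort, whereas healthy cells that grow only on stroma point to the source.

If you must stay feeder-free, try adding 1 µM SR1 during expansion and washing it out before differentiation, but expect a modest gain. For larger numbers, start with a leukocyte cone, or use cord or mobilized cells if the question allows.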